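At a glance, I'd have called the nonfluorescent fibroblasts in a freshly infarcted reporter mouse heart resting cells. But most cells containing the activation protein aren't glowing yet, probably because the reporter runs behind. My general note is that a genetic tool needn't keep pace with the gene whose promoter it borrows.

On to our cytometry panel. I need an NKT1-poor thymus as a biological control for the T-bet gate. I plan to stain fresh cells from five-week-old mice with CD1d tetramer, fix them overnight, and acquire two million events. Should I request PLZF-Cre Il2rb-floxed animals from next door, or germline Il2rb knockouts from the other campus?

The first choice also trusts a borrowed promoter's schedule, and cells that such a tool hasn't caught up with stay as they were. Thymocytes still carrying CD122 are my dark fibroblasts. They could mature, fill the gate and make me reject a sound panel. Waiting helps in the heart, but wouldn't undo maturation here.

I'll request the germline mice. PLZF-Cre deletion leaves iNKT numbers, stages and subsets normal, probably because it comes late, misses cells and leaves receptor behind. I'll harvest within four to six weeks and verify that conventional thymocytes develop normally. Before accepting any conditional substitute, I'll stain CD122 at stages 0 to 3 to see when it is really lost.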